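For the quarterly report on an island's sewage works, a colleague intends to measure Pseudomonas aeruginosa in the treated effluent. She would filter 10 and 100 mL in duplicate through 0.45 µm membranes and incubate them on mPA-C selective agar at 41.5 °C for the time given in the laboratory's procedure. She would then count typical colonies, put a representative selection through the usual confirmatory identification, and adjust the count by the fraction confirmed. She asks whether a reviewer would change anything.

The plan is sound as written.

The concern worth considering with effluent membranes is growth that does not persist off the filter. When treated effluent is cultured on RAPID'P. aeruginosa agar at 41.5 °C, about a quarter of the blue, green or brown colonies fail on being restreaked directly on that medium. Nearly all the failures are other organisms, so a second plating is a useful screen there.

Her medium is mPA-C, on which restreaking makes no difference. It would take extra time and plates without improving her result. Her protection against false positives is the confirmatory identification she has already included. The advice to add brown colonies to the blue and green ones likewise concerns the other agar, and she should use the colony description for her own.

The work should run as follows.

1. Mix the sample and filter the duplicate portions, with a sterile water blank to reveal contamination from the equipment.
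2. Lay each membrane face up on mPA-C without trapping air, so that its whole surface touches the medium.
3. Incubate at 41.5 °C for the prescribed time.
4. Choose membranes within the procedure's counting range, and record their typical colonies and filtered volumes.
5. Pick the prescribed number of colonies, representing the typical forms present, and carry out the usual confirmation. Appearance alone gives only a presumptive identity.
6. Multiply the typical colony count by the number confirmed divided by the number tested.
7. Divide by the combined volume, in millilitres, passed through the counted membranes, and multiply by 100.

The report should give confirmed colony-forming units per 100 mL, along with the medium and the numbers tested and confirmed. I approve the plan, and she should start with the next quarterly sample.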